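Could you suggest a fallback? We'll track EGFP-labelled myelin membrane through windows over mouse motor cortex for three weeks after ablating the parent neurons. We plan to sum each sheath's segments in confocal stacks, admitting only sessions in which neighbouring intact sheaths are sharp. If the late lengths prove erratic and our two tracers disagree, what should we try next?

Most people would blame a clouding window, but your sharp neighbouring sheaths would exclude that.

Notice instead that the thing being harmed also supplies your only evidence of its existence. As its signal sinks towards background, it gets counted inconsistently, then not at all. Impaired T cells in tumours can similarly escape receptor-binding probes, probably because they bind too little probe, while another assay still finds them.

Your tracers may be disagreeing over the thin, dim membrane that can join bright remnants after axon loss. A stricter threshold could make them agree on lengths that are too short.

Try two-photon excitation, which detects links that confocal can miss. In fact, I'd use it from baseline, because deducting confocal gaps probably overstates loss even when tracers agree. Work at 920 nm, adjust power and averaging on axonless sheaths, and examine each break slice by slice at raised contrast. Deduct only retracted ends and empty gaps exceeding about 1.5 µm.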